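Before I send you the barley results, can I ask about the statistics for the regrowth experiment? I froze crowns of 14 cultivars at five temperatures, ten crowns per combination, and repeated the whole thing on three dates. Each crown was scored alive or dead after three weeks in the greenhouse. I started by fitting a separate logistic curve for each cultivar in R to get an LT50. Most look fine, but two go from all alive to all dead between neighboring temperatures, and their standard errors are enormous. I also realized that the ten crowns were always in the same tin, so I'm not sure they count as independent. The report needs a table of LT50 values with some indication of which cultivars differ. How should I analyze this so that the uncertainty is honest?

Fit one binomial mixed model to all the cultivars, with a common slope and a random effect for tin. You're right that crowns sharing a tin aren't independent, and your real replication is the three dates. The enormous standard errors come from separation: with no partial survival, the fitted slope heads toward infinity. Sharing the slope usually fixes this, so keep both cultivars.

With one row per tin, use lme4 to fit glmer(cbind(alive, dead) ~ 0 + cultivar + temp + date + (1|date:cultivar) + (1|date:temp) + (1|tin), family = binomial). Give every tin a unique ID and make date a factor with sum contrasts. The two interaction terms allow for cultivars hardening differently between dates and for batches getting slightly colder than intended. If convergence is troublesome, center the temperatures and try the bobyqa optimizer. A variance estimated at zero is no cause for alarm.

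Each LT50 is minus the cultivar coefficient divided by the slope, plus any centering value. Get 95% intervals from about 1,000 parametric bootstrap samples with bootMer. With a common slope, testing cultivar differences is equivalent to testing LT50 differences, so Tukey comparisons in emmeans will do the job. Tabulate LT50, interval and grouping letters, noting that a shared letter doesn't prove equal hardiness.

Plot observed survival over the fitted curves before trusting the table. If slopes clearly differ, let them vary by cultivar in brms with weakly informative priors. For the two abrupt cultivars, also report the temperatures bracketing the drop, since their position within that gap depends on the model.

As a cross-check, or a fallback if fitting fails, calculate a Spearman-Kärber LT50 for each cultivar on each date, then run an ANOVA on those 42 values with date as a block, followed by Tukey's test. This copes with abrupt drops and respects your replication, provided your temperatures span roughly full survival to complete kill.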